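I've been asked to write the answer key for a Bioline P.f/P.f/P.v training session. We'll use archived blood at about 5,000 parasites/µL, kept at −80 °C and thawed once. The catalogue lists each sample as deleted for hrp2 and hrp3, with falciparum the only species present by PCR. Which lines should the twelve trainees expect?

The obvious fear is too little antigen for the pLDH line, but this density is comfortably above its usual limit.

I do pause at equating one band with one species, since a marker shared by relatives lends them the target's name. Malariae and ovale can light this cassette's falciparum pLDH line, T2, by itself. Reports conflict, so with unknown patients I would write "species unresolved" and check locally by PCR.

But that mistake needs another species in the blood, and these samples contain none. Any parasite LDH in them comes from falciparum.

I'll write the ordinary key: control line present, HRP2 line absent, T2 present, vivax line absent. The interpretation is HRP2-negative falciparum, and the session can run without further typing.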